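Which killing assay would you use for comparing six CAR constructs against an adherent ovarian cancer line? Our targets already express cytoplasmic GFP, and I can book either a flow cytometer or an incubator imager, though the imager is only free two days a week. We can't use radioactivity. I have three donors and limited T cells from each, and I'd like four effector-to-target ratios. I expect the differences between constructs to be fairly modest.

I'd use the imager to follow GFP loss over 48 hours, since kinetics help reveal modest differences and you avoid harvesting losses.

Seed about 2,000 targets per well in 384-well plates the day before. Add CAR-positive cells at 2:1, 1:1, 1:2 and 1:4, because high ratios hide differences. Triplicates need only 22,500 per construct per donor, plus pipetting excess. Equalise total T cells with untransduced cells, and include target-only, untransduced and full-lysis controls.

Image every two to three hours, normalise GFP area to time zero and untransduced controls, and compare areas under the curves within each donor.

If your imager days aren't consecutive, use flow at 48 hours with counting beads and a viability dye, pooling floating and detached cells. Either way, keep some supernatant for interferon gamma.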